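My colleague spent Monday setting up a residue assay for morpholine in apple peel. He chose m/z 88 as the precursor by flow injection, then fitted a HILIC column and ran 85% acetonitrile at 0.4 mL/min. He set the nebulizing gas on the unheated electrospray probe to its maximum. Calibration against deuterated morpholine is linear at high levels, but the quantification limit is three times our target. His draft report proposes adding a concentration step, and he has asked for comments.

Evaluate the acetonitrile adduct at m/z 129 as the precursor before changing the extraction. Fast flow and high nebulizing gas can leave very little of an amine as [M+H]⁺ when an unheated probe sprays acetonitrile-rich eluent. A transition from 88 makes this look like poor ionization, and flow injection can overstate that ion's share.

He should acquire on-column scans and tabulate the intensities of 88 and 129 while stepping down the gas and LC flow separately. He should then repeat with high drying gas and a hot desolvation line. The adduct may survive this treatment, and if it stays dominant, it is the first choice for quantification.

The new transitions should use fragments of morpholine's skeleton, because losing solvent to give 88 offers little selectivity. The deuterated standard must also be monitored as its adduct, so that area ratios compensate for variable adduct formation. Source settings should then stay fixed.

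Support for this approach is limited, and morpholine may behave differently. I would approve whichever precursor performs better in peel extract, provided target-level spikes show accuracy within ±20% and a CV no higher than 20%.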